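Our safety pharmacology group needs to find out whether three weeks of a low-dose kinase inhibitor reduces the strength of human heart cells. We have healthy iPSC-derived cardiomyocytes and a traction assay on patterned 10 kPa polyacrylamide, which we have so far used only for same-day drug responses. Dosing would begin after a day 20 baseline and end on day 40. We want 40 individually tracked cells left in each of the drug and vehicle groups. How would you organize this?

Above all, leave the cells in lactate medium after purification. Going back to glucose suits your same-day assays and produces a larger, stronger cell at baseline. Over weeks, though, it brings falling force and earlier death, more so on stiffer gels. You would be looking for drug injury against failing controls.

1. Around day 12, begin four days of purification in glucose-free RPMI 1640 supplemented with glutamine, B27 with insulin and 4 mM sodium DL-lactate. Use this for all later steps, with no recovery in glucose.
2. Transfer the cells to gels around day 17, adding 5 µM Y-27632 and 5% KnockOut Serum Replacement. Take both out 24 hours later.
3. Divide your target count by expected retention. Roughly two thirds may be lost without any drug, so enroll at least 120 cells per group. Allow more for toxicity or stiffer gels.
4. Change the medium every two days through day 40, including drug or vehicle once the baseline is recorded.
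5. Store stage positions and image on days 20, 30 and 40 while pacing at 1 Hz. Confirm at each visit that the cell keeps time with the stimulus.
6. Express each cell's force as a fraction of its own baseline, and summarize with geometric means because forces are approximately lognormal. Show retention too, since a drug that kills weak cells can appear to improve the average.

This advice rests on one healthy line, and findings elsewhere are mixed. First take untreated cells to day 40 in both media, on every stiffness you intend to use, and check force and survival. Fuel can also alter drug sensitivity, so confirm that your dose is suitable in lactate. Fatty acid media would need their own comparison against lactate, and patient lines need a fresh tolerance check, particularly if they have mitochondrial defects.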